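In HeLa cells overexpressing temperature-released VSVG, knocking down the COPII subunit SEC23A impairs surface transport more in bright cells than in dim ones. Expect a loss of about a tenth in low-to-medium expressers and nearly a third in high expressers, though these sizes rest on little evidence and are only rough guides. Plating the cells on Matrigel gives a similar pattern. When most cells express modest amounts, a pooled average mainly reflects the least affected cells, and discarding bright cells as overexpression artifacts removes the clearest defect.

At low-to-medium VSVG levels, the paralog SEC23B sustains most transport when SEC23A is reduced. Why bright cells suffer more is not established. One possible explanation is that SEC23B copes with modest amounts of cargo but not with large ones. Alternatively, bright cells may differ in other ways, such as having more ER stress. Sorting cells by brightness does not separate these explanations, so don't count on raising expression to reveal a defect.

In any per-cell transport assay with variably expressed cargo, check the effect across expression levels before you pool or cap the data.

1. Keep healthy, cargo-positive cells, including the brightest and those without surface signal. Make sure that neither the detector nor the antibody staining is saturated.
2. Calculate each cell's transport as surface signal divided by total cargo fluorescence, both corrected for background.
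3. Bin cells by total cargo fluorescence, using the same boundaries for all conditions. No standard cut-off is established, so choose from your own distribution before comparing treatments, and confirm that the conclusion survives moving it.
4. Compare treated and control cells within each bin across independent repeats, checking that their expression is similar. If bright cells are scarce, image more cells.

For SEC23 work, depleting both paralogs is a workable positive control. It holds VSVG in the ER even under conditions where either knockdown alone has little effect. This strong block shows without binning, so detecting it does not prove that a pooled average would catch a milder defect.

Whether the pattern extends to other cargo (including endogenous proteins), other cell types or other COPII knockdowns is open, so run the check there too. A defect in bright VSVG cells does not establish one at natural cargo levels.

If the defect changes with expression, report each bin separately and tie each claim to its expression range. If it is flat across a well-sampled, unsaturated range, and the conditions have similar overall expression, a pooled value will do.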